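How can a real effect disappear during scoring? When someone's visible hand and a rubber hand are brushed together, both can feel touched and both can feel owned. A wrong-sided rubber hand weakens ownership but leaves the doubled touch strong. Averaging the two ratings can hide the change, as can any pooling of parts that behave differently.

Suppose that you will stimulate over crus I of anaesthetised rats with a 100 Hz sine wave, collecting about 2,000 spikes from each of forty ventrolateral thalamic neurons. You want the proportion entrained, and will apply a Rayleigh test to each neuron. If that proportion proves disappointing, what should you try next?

The Rayleigh test also pools, by adding one phase vector per spike. A total shrinks whenever its contributors fail to move together.

| Hand illusion | Thalamic recording |
|---|---|
| Two kinds of rating | Two clusters of spike phases |
| Averaged rating | Summed phase vector |
| Steady item dilutes the other | Each cluster subtracts from the other |
| Sidedness seems unimportant | Neuron seems unresponsive |

Expect an undercount. The third row also changes the remedy, since you have no single informative item to select. Both clusters are responses.

Their spacing is a particular fact about this pathway. Near 100 Hz, where cerebellar stimulation works best, most responsive thalamic cells fire at two phases about 180° apart. Equal peaks give a phase-locking value near zero, however sharp they are.

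Your next step is therefore reanalysis. Draw each histogram, then calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| from the phases θ. Doubling aligns the peaks. Count a neuron as entrained if the larger value exceeds a conservative 4.2/√N, about 0.09 for 2,000 spikes, and do likewise at any frequency you add.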